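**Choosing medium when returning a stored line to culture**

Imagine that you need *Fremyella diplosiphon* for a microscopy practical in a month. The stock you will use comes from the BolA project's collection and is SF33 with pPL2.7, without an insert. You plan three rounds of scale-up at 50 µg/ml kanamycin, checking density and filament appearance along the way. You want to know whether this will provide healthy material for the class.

**Assessment.** The proposed medium suits this stock. The lines to be careful with in such a collection are those expressing bolA from the apcA promoter on pPL2.7GW. They break open under routine kanamycin selection, in some cases a few passages after a promising start. Here the plasmid is plain pPL2.7 with no insert, and SF33 carrying it grows at 50 µg/ml. There is no reason to titrate or reduce the drug.

**Procedure.** Inoculate a small volume of selective BG-11 and shake it under your normal light and temperature. Once it is growing steadily, step up the volume with fresh medium of the same composition. Read the density and examine a wet mount at each round. Time the last transfer so that the filaments are actively growing on the day of the class.

**If recovery is slow.** Look at the age of the stock, the inoculum size, the lighting and possible contamination, as you would for any stored culture. Correct whatever is off, and continue the scale-up at 50 µg/ml.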